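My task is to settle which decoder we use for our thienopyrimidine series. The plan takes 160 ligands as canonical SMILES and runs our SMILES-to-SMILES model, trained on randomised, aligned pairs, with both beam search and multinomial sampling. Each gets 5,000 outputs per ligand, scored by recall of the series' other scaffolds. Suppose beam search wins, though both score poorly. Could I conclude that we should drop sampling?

Both arms inherit a choice that nobody made deliberately, which is the order in which the input is presented. A left-to-right model raised on aligned pairs probably learns that openings are for copying and that changes belong further along. If the wrong material comes first, I'm comparing two methods on a badly posed task, and their ranking needn't hold on a well-posed one.

Our canonical strings will often open in a side ring, leaving the thienopyrimidine where edits fall. Every scaffold I'm scoring contains that core, so both recalls would be depressed. Reasoning alone doesn't tell me which decoder suffers more. As it happens, beam search can lead on canonical inputs while sampling leads on core-first ones, although the evidence is slight. I could end up discarding the better decoder.

So I need to write the shared core first and then compare. I'll match the core, shuffle atom numbers, and keep one non-canonical string per ligand whose output order opens with those atoms. On a small subset I'll cross both decoders with four inputs: canonical, randomly rooted, core first, and core first with a forced prefix that leaves the substitution sites open. I'll keep the 5,000 outputs, sample at temperature 1.2, and average recall over inputs, leaving out each one's own scaffold. If core retention and recall rise as they should, I'll pick the decoder that does best with the core in front.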